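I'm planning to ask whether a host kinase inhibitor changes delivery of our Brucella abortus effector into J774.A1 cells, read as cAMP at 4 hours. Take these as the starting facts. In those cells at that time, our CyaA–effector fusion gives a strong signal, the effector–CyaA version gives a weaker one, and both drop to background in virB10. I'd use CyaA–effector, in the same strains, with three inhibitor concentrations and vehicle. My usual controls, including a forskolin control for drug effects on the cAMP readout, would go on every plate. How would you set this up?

Set it up with CyaA–effector, as you propose. The choice of tagged end is a concern when a protein is new to the assay. Some Brucella effectors read well only in one orientation, and a relative's design is no reliable guide, so a lone negative fusion cannot rule out delivery. Your starting facts already settle that choice. They cover this very protein, in your cells and at your time point, and the fusion you picked gives the stronger secretion-dependent signal.

1. Seed the same number of J774.A1 cells in every well, with replicate wells for vehicle and each inhibitor concentration.
2. Keep the final solvent concentration equal across treatments.
3. Infect with wild type and virB10 carrying CyaA–effector, at the dose you normally use, and include the controls you listed.
4. At 4 hours, wash gently, lyse, and measure cAMP by immunoassay.
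5. Subtract background and express each treated value relative to vehicle on the same plate.

Leave the weaker fusion in the freezer, and spend the spare wells on replicates of the inhibitor series.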